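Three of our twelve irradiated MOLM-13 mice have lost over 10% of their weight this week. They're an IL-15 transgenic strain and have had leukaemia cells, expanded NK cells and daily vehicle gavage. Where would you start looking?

I'd start with irradiation toxicity and gavage injury. Radiation weight loss usually appears within two weeks, and even 1.5 Gy can be too much for NOG-IL-15 mice. Check whether the three share a cage, water bottle, gavage operator or NK donor. Laboured breathing or neck swelling suggests aspiration or perforation and warrants euthanasia.

A drop within 48 hours of NK transfer could be a reaction to cells still activated from culture. Resting them without cytokines for the last two days may prevent this, though not reliably, so pilot it against irradiation-only controls.

Beyond about two weeks, leukaemia becomes my first bet, since MOLM-13 often reaches endpoint around week three. Check hindlimbs, and image them or stain blood for human CD45, CD33, CD56 and CD3. Blood can underestimate marrow disease, while expanding T cells would suggest graft-versus-host disease.

Today, involve the vet, give wet mash and warmed saline, pause their gavage and weigh daily against your humane endpoints. Necropsy any culls, including oesophagus, lungs and marrow. Empty marrow argues for less irradiation next time, or none.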